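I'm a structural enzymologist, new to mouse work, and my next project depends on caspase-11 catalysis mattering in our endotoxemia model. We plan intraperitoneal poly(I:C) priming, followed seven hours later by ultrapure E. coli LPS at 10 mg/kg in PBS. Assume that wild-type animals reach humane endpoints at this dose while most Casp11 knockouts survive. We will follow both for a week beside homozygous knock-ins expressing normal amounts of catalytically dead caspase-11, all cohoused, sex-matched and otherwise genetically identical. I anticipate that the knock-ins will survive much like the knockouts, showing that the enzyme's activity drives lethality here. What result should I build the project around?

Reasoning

The route I expect is that cytosolic LPS activates caspase-11, which processes itself and cleaves gasdermin D, whose pores cause pyroptosis and downstream NLRP3 activation. Both cleavages need the catalytic cysteine, so a dead enzyme should interrupt the pathway much as deletion does.

Could the knock-ins die even though catalysis matters? Priming with poly(I:C) followed by a large LPS dose might kill through TLR4 and cytokines regardless of caspase-11, but the stipulated survival of most knockouts shows that this bypass is small here. The inactive protein can still bind LPS and assemble, so I wonder about a scaffold effect, as occurs with inactive caspase-8. However, the established link from caspase-11 to caspase-1 runs through gasdermin D pores and potassium efflux, which again require proteolysis. I see nothing in this protocol that should open a lethal alternative.

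Could they instead survive for an unrelated reason? An unstable mutant would simply be another knockout, but expression is normal. A passenger difference, such as the defective Casp11 allele of 129 strains or a disrupted neighboring Casp1, is excluded by the otherwise identical genetics. Cohousing and sex matching make microbiota and sex unlikely explanations. Homozygosity removes any question of interference with a wild-type copy, and failed priming or weak LPS would be exposed by the concurrent wild-type animals surviving too. A week of observation should distinguish lasting protection from a short delay in such an acute model.

None of these alternatives holds up well against the design. I'd build the project, with fairly high confidence, around the knock-ins surviving much like the knockouts while wild-type mice reach humane endpoints. That would support a requirement for caspase-11 catalysis in lethality in this model, and I'd go ahead as planned.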